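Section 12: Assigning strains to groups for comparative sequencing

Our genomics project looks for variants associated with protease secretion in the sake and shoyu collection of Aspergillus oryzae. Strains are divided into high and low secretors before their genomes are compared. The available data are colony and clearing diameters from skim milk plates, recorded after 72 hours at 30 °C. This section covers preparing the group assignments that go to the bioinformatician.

1. Inspect the margins before assigning groups. If all halos extend well past their colonies, use them. Otherwise, replate the whole set, because rapid growers can hide their clearing and the analysis could end up tracking growth rate. Earlier readings may show too little digestion to help.
2. Place about 1,000 conidia on replicate, equally deep plates of one nitrate-free medium, so that inoculum and nutrition are comparable.
3. Allow 72 hours at 30 °C for secretion, then trace and photograph each colony.
4. Keep the plates at 4 °C for another seven days without letting them dry. The assignments depend chiefly on this step, which lets enzyme clear agar beyond an arrested colony.
5. Pilot unfamiliar strains, because these timings have limited support. Require stationary edges, a halo around a known producer, and opaque blanks. If plates become crowded, shorten growth for every strain.
6. Enter colony diameter C, clearing diameter H, and width (H − C)/2. Group only clearly separated strains, as small differences may be meaningless.
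7. Verify the groups with supernatant assays at the pH and temperature of interest before sequencing, because halo size also reflects diffusion and activity in the cold.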